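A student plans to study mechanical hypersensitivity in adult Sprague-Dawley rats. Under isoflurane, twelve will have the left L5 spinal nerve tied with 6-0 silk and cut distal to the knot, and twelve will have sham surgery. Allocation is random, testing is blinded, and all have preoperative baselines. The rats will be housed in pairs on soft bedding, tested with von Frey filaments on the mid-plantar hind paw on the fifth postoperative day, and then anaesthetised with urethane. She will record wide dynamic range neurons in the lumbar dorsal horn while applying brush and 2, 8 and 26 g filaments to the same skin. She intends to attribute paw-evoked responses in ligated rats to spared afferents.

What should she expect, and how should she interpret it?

By the fifth day, most ligated rats should withdraw the left paw at lower forces than at baseline, with little change in shams. Wide dynamic range neurons with plantar fields should respond to brush and fire progressively more from 2 to 26 g. Ligation may increase spontaneous firing, afterdischarge and responses to gentle stimuli, although this is less certain than the behavioural change, because some neurons will have lost much of their input.

The attribution depends on which routes remain from skin to cord. The mid-plantar paw is supplied mainly through L4 and L5. A ligature alone might leave some L5 fibres conducting, but the cut removes that possibility. Regeneration is not a credible route either, since axons growing a few millimetres a day cannot reach the paw in five days, and the detached distal segments are degenerating. Impulses starting in the skin must therefore travel in intact neighbours, chiefly L4.

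The injured L5 neurons do remain connected to the cord and can fire spontaneously. That activity could raise background discharge and sensitise dorsal horn cells, but it would not be locked to a touch on the paw. Even if intact fibres excited injured ones indirectly, the response would still begin in spared afferents. Accidental L4 damage could weaken responses, and urethane may alter their size, but neither creates another pathway, and the shams share the anaesthetic.

She should proceed as planned and attribute paw-evoked responses to spared afferents. That reading identifies the fibres carrying the signal while leaving open the cause of any amplification, which could lie in the spared fibres themselves, in the dorsal horn or in continuing drive from the injured ganglion.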